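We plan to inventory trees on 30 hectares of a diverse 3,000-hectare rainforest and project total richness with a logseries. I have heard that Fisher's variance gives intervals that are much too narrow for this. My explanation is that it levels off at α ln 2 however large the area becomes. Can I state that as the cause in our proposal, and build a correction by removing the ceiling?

You can state the shortfall as fact, but the ceiling only as a possible contributor. With 1% of a rich region sampled, the true standard error is about three to five times Fisher's, even when abundances are exactly logseries. His variance does plateau at α ln 2, but the plateau's role is unproven. Extrapolation magnifying the error in α could also widen the gap.

Don't build a correction on that guess, because the area-based variance already restores about 95% coverage under the logseries. Take your s species and n trees, with a = 30 and A = 3,000. Find α from s = α ln(1 + n/α), and let ω = aα/n. The total is S = α ln(1 + A/ω). Writing U = S − s, x = a/(a + ω) and X = A/(A + ω), you have

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

Coverage for a hundredfold extrapolation in real forest remains unsettled. In the proposal, write that Fisher's variance understates the error, and commit to S ± 1.96√Var(S), conditional on a forest-wide logseries.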